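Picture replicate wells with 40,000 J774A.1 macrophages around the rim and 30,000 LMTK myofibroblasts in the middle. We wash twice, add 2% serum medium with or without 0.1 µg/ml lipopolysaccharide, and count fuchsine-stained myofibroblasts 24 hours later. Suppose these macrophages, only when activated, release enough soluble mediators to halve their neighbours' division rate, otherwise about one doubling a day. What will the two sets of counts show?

Let's begin with what a fuchsine count measures, which is the number of cells still attached at the end. That is the starting number, plus divisions, minus cells that died or detached. Without activation, our 30,000 myofibroblasts double once to about 60,000. At half the division rate they complete half a doubling, so we multiply by the square root of two and get about 42,000. If the macrophages had no effect, we would expect both sets near 60,000.

Could lipopolysaccharide produce that gap directly, since it reaches the myofibroblasts too? It would have to halve their growth or remove nearly a third of them in a day. Fibroblasts can respond to it, but at 0.1 µg/ml we would expect mainly inflammatory signalling, with little change in number. It is an unlikely rival, and myofibroblast-only wells with and without it would confirm that.

Fuchsine also stains macrophages, so could they wander inward and hide the difference? Thousands would have to travel millimetres and then be mistaken for myofibroblasts, which is unlikely in a day if we count away from the boundary. Stable soluble mediators, meanwhile, can cover that distance through diffusion and convection. They do take a few hours to be made and spread, so we should size that delay. With a rough six-hour lag, the cells complete 0.625 doublings and reach about 46,000, which narrows the gap without removing it.

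We should therefore see roughly 60,000 myofibroblasts without lipopolysaccharide and 42,000 with it, about 30% fewer, or nearer 20 to 25% fewer if inhibition builds gradually. Both sets will have grown beyond the 30,000 seeded. The shortfall needs no cell death, so we should describe it as reduced cell number, since the count alone cannot separate slower division from killing.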